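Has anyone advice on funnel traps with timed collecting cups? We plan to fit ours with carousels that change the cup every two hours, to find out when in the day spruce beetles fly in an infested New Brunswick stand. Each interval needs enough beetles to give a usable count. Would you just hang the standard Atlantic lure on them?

Each cup holds only what the bait attracts during its interval, so a weak bait leaves sparse counts. In infested New Brunswick stands, funnel traps with MCOL, seudenol and spruce terpenes take several times more spruce beetles than the Atlantic lure, and far fewer predatory *Thanasimus dubius*. Expect the same with your carousels. Whether the blend mimics eastern beetles or is stronger everywhere is unresolved, and other regions need a local comparison first. For your stand, use racemic MCOL and seudenol (2 to 4 mg daily each) with terpenes (120 to 130 mg daily), rated at 25°C, without frontalin.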